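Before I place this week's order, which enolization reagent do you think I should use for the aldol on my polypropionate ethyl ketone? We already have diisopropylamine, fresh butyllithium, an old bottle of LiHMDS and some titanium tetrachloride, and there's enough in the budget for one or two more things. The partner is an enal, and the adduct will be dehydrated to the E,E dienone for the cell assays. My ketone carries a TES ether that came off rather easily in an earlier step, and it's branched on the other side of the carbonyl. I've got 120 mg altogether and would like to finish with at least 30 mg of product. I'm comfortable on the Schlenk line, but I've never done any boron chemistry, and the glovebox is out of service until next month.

Use LDA, made fresh from what you have. It should enolize the ethyl side selectively at −78 °C and leave the TES intact. Dehydration removes both new stereocentres and a cold lithium aldol can give good E selectivity, so boron buys you little, while titanium tetrachloride threatens the TES and the old LiHMDS is of uncertain strength. I'd spend the money on DBU and Martin sulfurane, assuming you have acetic anhydride and DMAP.

Rehearse on a cheap branched ketone, take 15 to 20 mg of the real one through elimination to check the E/Z ratio, then run the rest in two portions:

1. Titrate the butyllithium, distil the amine from calcium hydride, and dry the ketone by evaporation from toluene.
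2. Make several millimoles of roughly 0.3 M LDA in THF and take an aliquot, since tiny quantities are hard to prepare accurately.
3. Add the ketone in THF to 1.2 equivalents at −78 °C. After 45 minutes, add 1.5 to 2 equivalents of freshly purified enal.
4. After 15 to 30 minutes, quench cold with pH 7 buffer, because warming encourages retro-aldol. Use silica treated with triethylamine, keeping all aldol diastereomers and any recovered ketone.
5. Acetylate with 3 equivalents of acetic anhydride, 5 of triethylamine and catalytic DMAP in dichloromethane. Work up, then eliminate with 2 to 3 equivalents of DBU at 0 °C to room temperature, adding more if it stalls and stopping promptly to limit epimerization.

If enolization is incomplete, warm only to −50 °C for 20 minutes and recool before adding the enal. With the related base LiTMP, enolizing such ketones above −30 °C can leave Z alkene after elimination, probably by changing the mix of aldols. LDA with an enal may differ, but staying cold costs nothing.

If DBU causes epimerization or loss of the silyloxy group, try about 1.5 to 2 equivalents of Martin sulfurane on the free aldol in dichloromethane at 0 °C. It is very moisture sensitive, so handle it under argon. If LDA itself gives a messy reaction, fresh LiHMDS is the next thing to buy.

Even 30% overall should clear your 30 mg, though allow for any final deprotection. Dienones isomerize in light, so use foil, confirm E,E by couplings and NOE, and keep the assay stocks frozen in amber vials.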